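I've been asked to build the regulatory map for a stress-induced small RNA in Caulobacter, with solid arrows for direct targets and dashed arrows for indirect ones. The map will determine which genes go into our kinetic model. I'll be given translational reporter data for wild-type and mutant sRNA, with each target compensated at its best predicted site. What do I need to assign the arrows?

I can't turn every failed rescue into a dashed arrow. E. coli nusG is a direct target, yet with one overexpressed OxyS mutant its reporter switches specificity only after two matching sites are changed. I don't know whether Caulobacter has such cases. For each failure, provided the mutant accumulates, I'll scan nearby, upstream of the ribosome-binding site too, for another match to the mutated segment. Where there is one, I'll request single and combined compensation, scored against each reporter's own empty vector. Any clean switch earns a solid arrow, and I'll mark the rest unresolved.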